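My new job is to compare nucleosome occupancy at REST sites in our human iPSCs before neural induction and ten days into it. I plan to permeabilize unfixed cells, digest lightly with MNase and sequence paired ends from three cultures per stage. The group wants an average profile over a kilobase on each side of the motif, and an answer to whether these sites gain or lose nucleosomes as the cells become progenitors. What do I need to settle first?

My habit would be to count everything from 130 to 200 bp as nucleosomal, trusting footprints to fall below 100 bp. But REST sites can give central fragments of about 122–137 bp, and some would pass that filter. If they faded by day ten, I would report nucleosome loss without knowing that histones had ever been there.

So my first figure will be fragment length against distance from the motif, one panel per stage. I need my own limits, because the sizes I have in mind rest on averages from one iPSC line and its neural progenitors, lightly digested without fixation.

If a central cluster reaches into my window, I'll build the flanking profiles from about 162–188 bp, deliberately leaving out the 147 bp class. I'll know the split works when the arrays stand clear of the central peak.

I'll also give the central fragments their own track. Raising the cutoff throws away core-length reads and could hide fragile nucleosomes, so I mustn't describe a gap in the long-fragment profile as bare DNA.

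Can I call the central track REST? Not yet. The factor may protect that DNA, but labs get different answers about central particles, and at CTCF sites there is support for both fragile nucleosomes and histone-free footprints. I'll need H3 ChIP after light and heavier digestion, plus REST ChIP on matching cultures at both stages. H3 that drops with digestion would suggest a fragile nucleosome, while REST without H3 would favor a footprint.

The center could also fade while the arrays stay put. That wouldn't show that REST had gone, since it isn't established that the arrays persist without it.

I'll reserve cells for ChIP now. If neither stage shows overlap, I'll keep 130–200 bp. Otherwise I'll split both stages alike and leave the center unnamed until the ChIP is done.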